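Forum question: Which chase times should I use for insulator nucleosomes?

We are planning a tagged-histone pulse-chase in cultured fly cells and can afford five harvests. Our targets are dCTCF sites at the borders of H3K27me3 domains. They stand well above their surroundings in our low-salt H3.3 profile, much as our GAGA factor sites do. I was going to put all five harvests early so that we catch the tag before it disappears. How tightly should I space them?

Best answer: An all-early schedule assumes rapid exchange and could end before your targets lose much tag. At dCTCF-bound borders, metabolic labeling of new histones points to slower turnover than in the surrounding chromatin, despite the H3.3 peak. At GAGA factor sites, H3.3 and turnover rise together, so your two similar-looking sets may behave oppositely.

Take a time zero, one early harvest, and three progressively later ones, allowing for dilution by cell division. Align the borders on their H3K27me3 transitions, orient them alike, and analyze those with dCTCF within 1 kb separately. Compare tag loss under the H3.3 peak with loss on its flanks. Use GAGA factor sites as the fast control and dCTCF sites away from borders as a further comparison. Measure nucleosome density too, since low occupancy can weaken a labeling signal.

The expected slowdown rests on averaged profiles from one fly line, and its size is unknown. Run a small qPCR pilot across several borders before fixing the last harvest.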